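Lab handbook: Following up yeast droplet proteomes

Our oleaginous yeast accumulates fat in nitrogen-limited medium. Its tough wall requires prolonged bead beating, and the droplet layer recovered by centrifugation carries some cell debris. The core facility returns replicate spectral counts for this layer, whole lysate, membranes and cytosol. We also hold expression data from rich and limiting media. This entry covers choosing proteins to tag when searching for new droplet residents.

The governing rule is that high abundance in the droplet layer is enough to make a protein a candidate. An enrichment filter can reject true coat proteins, whose share of a crude layer may be no greater than their share of any control.

1. Confirm by staining that droplets are intact, and check that a known coat protein is plentiful. Do not reject the batch or calibrate a threshold on that marker's enrichment. Debris may lower its share of the layer, while stray droplets may raise its share elsewhere.
2. Require two or more peptides and presence in every droplet replicate, since sporadic identifications make poor targets.
3. Calculate abundance as (count/length) divided by the sample's sum of (count/length), then average across replicates. This corrects for protein size and sampling depth.
4. Calculate a separate droplet-to-control abundance ratio for lysate, membranes and cytosol. Mark absences, because division by zero gives no usable ratio.
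5. List proteins that satisfy any single condition: top 10% abundance, over tenfold enrichment against any control, exclusive detection, over fivefold transcript induction, or lipid-related homology. Separate routes keep unenriched residents eligible.
6. Set aside evident contaminants and fill most tagging slots in descending order of droplet abundance, as capacity allows. This is the decisive step, because scarce proteins can show impressive ratios without living on droplets. Neither induction nor a predicted hydrophobic anchor should override the order, as residents need neither.
7. When abundances are similar, favor proteins enriched over all three controls, which adds support. Still tag a few abundant, unenriched proteins, particularly coat-like ones, so that this class gets tested.
8. Image each fusion with a neutral lipid dye, because most candidates may fail. A negative in another host could reflect missing partners.

These rules come from limited algal evidence, so check them against your first yeast images and adjust the cutoffs. Consider weighting enrichment more when cleaner batches strongly enrich the marker.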